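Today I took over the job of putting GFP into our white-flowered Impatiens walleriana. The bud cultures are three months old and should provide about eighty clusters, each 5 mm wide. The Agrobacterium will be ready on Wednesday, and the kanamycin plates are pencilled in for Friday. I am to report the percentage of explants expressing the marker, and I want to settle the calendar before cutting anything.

Friday allows just two days of co-culture, which would probably leave me nothing to count. These clusters want six or seven, so I will transfer on Tuesday. What stops the bacteria from swamping them meanwhile? Barely damp paper should, since it can protect for ten days. Each 100 mm dish therefore gets ten clusters, filter paper, about 40 µL of inoculation medium and no agar, then darkness at 24°C. I will look daily for drying. Six days is unproven in our cultivar, so I will reserve dishes for three and seven.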